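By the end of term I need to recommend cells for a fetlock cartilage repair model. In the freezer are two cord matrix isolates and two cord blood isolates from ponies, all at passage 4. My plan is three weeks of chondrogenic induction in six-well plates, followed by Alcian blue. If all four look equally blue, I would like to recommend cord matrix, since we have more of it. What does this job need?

The color will come from sulfated glycosaminoglycans, which start out inside cells and also occur in tissues other than cartilage. Equine cord matrix monolayers look as blue as cord blood ones, yet those cells build little cartilage matrix in 3D, while cord blood cells build plenty. Matching wells cannot justify my recommendation.

I will note whether the blue is within or between cells, then induce all four isolates in collagen sponges for 28 days with BMP-2 and TGF-β1, keeping untreated controls. I expect cord blood to win, and will recommend the isolate richest in safranin O staining and type II collagen.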